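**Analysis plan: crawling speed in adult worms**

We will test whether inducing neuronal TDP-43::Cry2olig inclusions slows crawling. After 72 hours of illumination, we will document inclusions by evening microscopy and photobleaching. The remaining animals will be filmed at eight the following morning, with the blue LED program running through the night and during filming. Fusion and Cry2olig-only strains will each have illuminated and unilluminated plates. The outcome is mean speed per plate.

We will analyze the illuminated fusion animals as carrying inclusions. A night without light would require a lifetime measurement, because even immobile inclusions can disperse after roughly twelve dark hours. Here induction continues through filming, so that concern does not apply.

We will model plate means using strain, illumination and their interaction, with experimental day as a block. The interaction and its confidence interval will estimate slowing beyond the effects of light and tag alone. Because inclusion behavior is not uniform across laboratories, routine sibling images will verify induction at filming.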